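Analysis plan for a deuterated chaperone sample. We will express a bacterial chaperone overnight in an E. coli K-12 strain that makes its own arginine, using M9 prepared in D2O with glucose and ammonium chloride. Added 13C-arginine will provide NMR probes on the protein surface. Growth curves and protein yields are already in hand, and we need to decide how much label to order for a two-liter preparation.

We will set the order from measured incorporation, because biomass calculations that trust feedback inhibition come out too low. In ordinary E. coli, labeling is sigmoidal in dose: low up to about 40 mg/L, but above 85% at 80–120 mg/L. Reports from different laboratories are mixed, and our strain, solvent and long induction could shift the threshold. We will therefore grow small cultures at 40, 60, 80, 100, 120 and 160 mg/L, measure enrichment, fit a sigmoid, and order enough for the lowest concentration on the plateau.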